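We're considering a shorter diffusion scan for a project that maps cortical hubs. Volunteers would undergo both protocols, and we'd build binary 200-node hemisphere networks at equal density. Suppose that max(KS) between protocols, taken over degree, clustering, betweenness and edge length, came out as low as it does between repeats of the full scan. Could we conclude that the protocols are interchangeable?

Best answer: You would be arguing for equivalence from a measure's failure to move. That argument covers only the differences to which the measure is sensitive, and comparisons of distributions can be nearly blind to rearrangement.

If the quick scan kept local connections but replaced some long tracts with false ones of similar length, all four distributions might hold fairly steady. You would then adopt a protocol that changes the very hubs you mean to map. I can't say that your scan makes this error, only that your result wouldn't exclude it.

In human cortical networks, swapping short edges for others of like length raises max(KS) more than swapping long ones, probably by breaking more triangles. It is nevertheless the long swaps that do more to relocate hubs. You could claim similar distributions, largely reflecting short-range structure, but interchangeability requires a direct look at the long edges. For each volunteer, count the share of full-scan edges beyond 90 mm that the quick scan finds, and the share of its long edges that the full scan lacks. Compute the degree rank correlation too, and switch only if all three are comparable to those between full-scan repeats.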